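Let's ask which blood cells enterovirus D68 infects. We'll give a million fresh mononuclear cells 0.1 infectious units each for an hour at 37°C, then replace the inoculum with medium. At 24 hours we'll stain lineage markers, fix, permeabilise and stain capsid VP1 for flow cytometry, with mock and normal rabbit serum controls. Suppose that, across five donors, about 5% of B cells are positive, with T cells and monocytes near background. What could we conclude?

I think of intracellular capsid staining as a method built around permissive cell lines, where newly made protein vastly exceeds the input and the cells neither scavenge much material nor bind antibody nonspecifically. Blood cells need not share those properties, since monocytes are phagocytic and both monocytes and B cells carry Fc receptors.

Could the positive cells simply have engulfed or bound inoculum, particularly as it is only replaced with medium? The dose is 100,000 infectious units, and even at a rough 100 to 1,000 particles per unit, that supplies only tens to a hundred particles per cell, most of which will be removed. A clear flow signal probably needs thousands of VP1 molecules, at 60 per particle, still present a day later. A small B cell subset would therefore have to concentrate and preserve the input unusually well. Selective binding through sialic acids is conceivable, but replication supplies that much antigen far more readily. Moreover, ordinary engulfment should label monocytes most strongly, and they are near background. I think uptake is an unlikely explanation, and a stain just after inoculation or a UV-inactivated inoculum would test it directly.

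Nonspecific antibody binding worries me less. It would have to appear only in virus-exposed B cells stained with immune serum, escaping both the mock and normal rabbit serum controls while sparing the Fc receptor-rich monocytes.

I would conclude that enterovirus D68 most likely infects a minority of B cells and makes capsid protein in them, and that B cells are the preferred target among the three lineages tested under these conditions. The 5% reflects this low dose and single time point, so it is not a ceiling on susceptibility, nor does it prove that the other lineages are wholly resistant. Showing that B cells release infectious progeny would require rising titres from purified cultures.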